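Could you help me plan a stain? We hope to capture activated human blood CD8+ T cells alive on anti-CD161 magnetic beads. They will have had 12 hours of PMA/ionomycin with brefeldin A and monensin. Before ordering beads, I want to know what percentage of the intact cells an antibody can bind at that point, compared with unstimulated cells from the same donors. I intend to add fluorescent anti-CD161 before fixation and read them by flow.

Fewer CD8+ T cells stain for surface CD161 after this treatment than without it. That causes trouble when someone uses the final stain to infer which cells had CD161 originally, and in that case I would suggest comparing it with staining after permeabilization.

Your beads, however, can reach only what is on the outside of a living cell at the time of capture. The surface level is exactly what you need, and any decline belongs in your answer, whatever causes it. Permeabilizing could count cells that a bead would never bind.

Harvest the paired cultures at 12 hours. Stain the intact cells with a viability dye and antibodies to CD3, CD8 and CD161, then wash, fix and acquire both with the same settings. Gate on live, single CD3+ CD8+ cells and set the CD161 boundary with a fluorescence-minus-one control. Confirm that a population that normally lacks the marker reads negative.

Go ahead with your staining order, and report the two percentages for each donor as surface-accessible CD161.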